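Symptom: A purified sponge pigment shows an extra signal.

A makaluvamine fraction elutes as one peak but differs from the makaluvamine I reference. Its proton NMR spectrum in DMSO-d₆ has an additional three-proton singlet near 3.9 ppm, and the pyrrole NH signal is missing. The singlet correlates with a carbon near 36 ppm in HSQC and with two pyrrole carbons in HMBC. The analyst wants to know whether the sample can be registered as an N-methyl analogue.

Explanation: Such signals arise when three equivalent protons sit on a carbon attached to a ring nitrogen. HSQC identifies the carbon bearing them, while HMBC reveals carbons two or three bonds away.

False N-methyl assignments in pyrroloiminoquinones become a concern when the evidence is loss of •CH₃ or CH₄ in a collision cell. At about 40 eV, members with no methyl group produce those losses too, seemingly through skeletal rearrangement. Here the observations come from NMR of intact molecules in solution. Nothing has been fragmented, so that process cannot have created the signal.

Action: Assign the spectrum in the standard way.

1. Verify the three-proton integral against a resolved ring proton.
2. Check the carbon shift. A value near 36 ppm fits N-methyl, whereas methoxy carbons usually appear around 55–62 ppm.
3. Confirm that the two HMBC partners flank the pyrrole nitrogen, which also ties the singlet to the pigment and excludes a solvent impurity.

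With these in agreement, register the compound as N-methylated. No comparison of fragment ions is required.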